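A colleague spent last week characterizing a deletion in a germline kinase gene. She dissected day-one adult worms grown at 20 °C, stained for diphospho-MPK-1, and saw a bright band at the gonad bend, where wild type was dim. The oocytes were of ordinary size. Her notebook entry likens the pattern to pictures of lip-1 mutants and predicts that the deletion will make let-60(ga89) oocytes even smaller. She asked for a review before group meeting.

The prediction outruns the staining. Animals lacking rskn-1 also have bright loops and ordinary oocytes, but that mutation suppresses activated Ras and enhances weak mpk-1. She should examine early pachytene, where premature activation is thought to produce Ras's small oocytes. Then she should build doubles with let-60(ga89) and mpk-1(ga111), comparing all genotypes at 20 and 25 °C. Larger oocytes in both doubles than in those parent strains would mean her kinase promotes this output. Resembling lip-1 settles nothing: labs disagree about its germline signaling, so its loop staining and oocytes need checking too.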